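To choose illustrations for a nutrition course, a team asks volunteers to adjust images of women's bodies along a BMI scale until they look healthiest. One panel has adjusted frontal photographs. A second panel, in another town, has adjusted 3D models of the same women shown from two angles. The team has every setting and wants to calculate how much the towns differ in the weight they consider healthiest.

Write each setting as town preference + format effect + noise. Subtracting panel means then gives town difference + format difference, so subtraction alone cannot isolate the towns.

For men's facial attractiveness, the format term can exceed one BMI unit while similar panels barely differ. Its size for bodies is unknown and must be measured.

Have one panel adjust both formats in randomized blocks. Personal preference cancels within each volunteer, leaving d = mean(3D − photograph). Assuming both towns share this offset, town difference = 3D panel mean − photograph panel mean − d.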